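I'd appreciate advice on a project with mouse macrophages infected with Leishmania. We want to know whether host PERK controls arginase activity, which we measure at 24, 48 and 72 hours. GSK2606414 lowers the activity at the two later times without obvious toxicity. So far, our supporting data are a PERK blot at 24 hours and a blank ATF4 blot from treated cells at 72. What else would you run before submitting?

Your priority is to learn what IRE1α is doing when arginase changes. In Zika-infected A549 cells, this compound partly reduces IRE1α phosphorylation on the second and third days, though not the first. That may not carry over to macrophages, so establish the direction and timing directly.

1. At all three times, harvest uninfected and infected cells with and without drug, alongside similarly treated tunicamycin controls. Probe PERK, phospho-IRE1α, total IRE1α and a loading control. PERK's upper band should vanish with drug.

2. Express phospho-IRE1α over total as R, then calculate 100 × (1 − R with drug / R with vehicle) for percent inhibition. Apply a paired test to log ratios from three or more independent preparations, and examine totals separately.

3. Set aside the blank ATF4 blot unless infected vehicle cells have a band at that hour. Both ATF4 and spliced XBP1 can disappear while their sensors remain phosphorylated.

4. If IRE1α shifts, read both sensors across a dose range at that time. There may be no dose that affects PERK alone. If so, disclose both effects and see whether depleting PERK reproduces the arginase result.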